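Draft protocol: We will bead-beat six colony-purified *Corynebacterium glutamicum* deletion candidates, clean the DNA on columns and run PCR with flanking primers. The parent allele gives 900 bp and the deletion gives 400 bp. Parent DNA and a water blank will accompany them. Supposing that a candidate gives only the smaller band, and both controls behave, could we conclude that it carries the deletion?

Comments: Contaminated PCR reagents are the usual fear, but the blank covers that.

Violent lysis also breaks DNA, which misleads whenever an answer depends on molecules longer than the surviving pieces. Beads can reduce this organism's DNA to 2–8 kb. Work needing 20 kb therefore calls for detergents with Zymolyase, a yeast-lysing preparation whose accompanying protease may help open the cells.

Your longest product, however, is 900 bp. Shearing may well occur, but it leaves plentiful intact templates for either allele, and it cannot turn one band into the other. The smaller band alone would support the deletion.

1. Bead-beat and purify as drafted.
2. Amplify the candidates alongside both controls.
3. Score 400 bp alone as the deletion and 900 bp alone as the parent allele.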